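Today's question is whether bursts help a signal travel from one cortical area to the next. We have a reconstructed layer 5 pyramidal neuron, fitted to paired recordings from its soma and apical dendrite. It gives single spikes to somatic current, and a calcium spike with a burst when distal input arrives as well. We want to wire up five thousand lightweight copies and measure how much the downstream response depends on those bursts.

Keep the soma and the calcium spike zone apart with one long, thin compartment containing dendritic channels, and tune its length before you wire anything. Use your model's axial resistivity, and demand that single spikes, calcium spikes and bursts all match the reconstruction. When bursts fail, test shorter as well as longer, since they can vanish at either extreme.

Why bother? Lumping branches shrinks the path along the dendrite. In Purkinje models that can erase tonic firing. Here it can erase bursting, and your network would then tell you that bursts contribute nothing. More membrane will not restore the path, and even more calcium conductance may fail.

Beyond that connecting compartment, lump the tree into three successive cylinders, leaving the soma intact. For every length you try, divide the original dendritic area by the new one, and multiply dendritic capacitance, calcium shell depth and all channel, pump and exchanger densities by the answer.

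This repair was developed for a single Purkinje model, so verify your pyramidal cell's synaptic responses against the original first.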